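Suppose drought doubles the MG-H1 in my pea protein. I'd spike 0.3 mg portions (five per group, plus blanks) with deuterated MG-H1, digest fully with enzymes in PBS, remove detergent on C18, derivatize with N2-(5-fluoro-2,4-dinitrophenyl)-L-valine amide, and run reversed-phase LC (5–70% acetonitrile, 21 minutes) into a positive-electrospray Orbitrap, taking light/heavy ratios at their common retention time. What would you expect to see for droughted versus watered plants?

The main thing that could distort this comparison is ion suppression. A complete digest contains far more ordinary amino acids than MG-H1, and their derivatives or excess reagent could elute with it and reduce its signal considerably. However, you are reading light and heavy forms at the same retention time, so both lose the same fraction. Even 80% suppression would leave the ratio intact, provided both peaks remain well above background.

MG-H1 could also be lost during digestion, C18 cleanup or alkaline derivatization. Because the standard goes in first and digestion is complete, it tracks those losses closely. Free and protein-bound MG-H1 may decay at slightly different rates before release, but that should affect both groups similarly, and hiding your effect would take a twofold bias between them.

I would expect the blank-corrected light/heavy ratio to be about twice as high in droughted as in watered samples, given equal protein and spike amounts. Raw peak areas may vary much more than the ratios, and blanks should show the heavy standard with little light signal. If the MG-H1 epimers resolve into two peaks, integrate both in each isotope channel.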